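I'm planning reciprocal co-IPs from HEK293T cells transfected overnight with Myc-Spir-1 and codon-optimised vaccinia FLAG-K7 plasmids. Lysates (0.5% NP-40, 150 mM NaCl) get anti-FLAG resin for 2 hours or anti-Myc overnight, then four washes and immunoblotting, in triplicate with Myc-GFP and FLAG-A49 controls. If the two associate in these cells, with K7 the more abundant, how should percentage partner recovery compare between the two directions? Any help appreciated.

Both directions sample the same pool of complex, but divide it by different inputs. As a rough illustration, a dish might yield 100 pmol of K7 (about 2 µg) and 10 pmol of Spir-1 (about 1 µg), with 3 pmol in a one-to-one complex. Perfect capture would recover 30% of the Spir-1 with anti-FLAG, but only 3% of the K7 with anti-Myc.

Excess free K7 could saturate the FLAG resin and narrow that gap. However, 20 µl of packed resin holds roughly a couple of hundred picomoles, comparable to or above the likely load. With a tenfold K7 excess, FLAG capture would have to be ten times less efficient than Myc capture to erase the difference. That is unlikely, and blotting the unbound fraction would reveal it.

The incubations also differ. Two hours is usually enough for substantial FLAG capture, so overnight binding might give Myc a roughly twofold advantage at most, which matters only if K7 is barely in excess. Both directions lose complex during the four washes, and any deterioration overnight would widen the expected gap.

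Overexpression could drive an association that is scarce during infection. That limits the biological claim, but does not affect a comparison within these transfected cells.

The anti-FLAG pull-down should therefore recover a larger percentage of input Spir-1 than the anti-Myc pull-down recovers of input K7. The ratio should roughly follow the molar excess of K7, adjusted for bait capture, although washing may reduce both values to a few percent or less. Each partner should be quantified against a dilution series of its own input, with FLAG-A49 and Myc-GFP defining background. A low percentage of K7 in the Myc pull-down is entirely consistent with association.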